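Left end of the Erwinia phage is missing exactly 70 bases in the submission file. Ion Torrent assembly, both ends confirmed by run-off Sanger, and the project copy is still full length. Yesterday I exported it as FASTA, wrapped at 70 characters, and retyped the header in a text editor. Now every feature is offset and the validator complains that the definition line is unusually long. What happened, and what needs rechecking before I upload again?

You almost certainly deleted the line break after the header while retyping it. The first 70-base line joined the definition line, which explains the long header, the missing left end and the offset features. Your assembly and confirmed termini are fine.

Open the file with word wrap off, and you should see those bases at the end of line one. Restoring the break would work, but I would set the name in the project and export a fresh copy, in case any bases were overwritten.

Before uploading, check the following:

1. The header occupies one line, starts with ">" and contains no sequence, and its identifier matches the feature table.
2. The length equals that of the project copy, using seqkit stats or a fresh import, and the two align with complete identity.
3. Both ends match your Sanger-confirmed termini, including both copies of any terminal repeat.
4. The features retain their original coordinates. Undo any 70-base adjustments, and regenerate anything annotated from the damaged file.
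5. The coding sequences translate without internal stops, and the first and last features sit where expected.

Then rerun the validator, and the definition line warning should be gone. If the faulty file has already been submitted, send the database staff the replacement under the existing submission number to avoid a duplicate record.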